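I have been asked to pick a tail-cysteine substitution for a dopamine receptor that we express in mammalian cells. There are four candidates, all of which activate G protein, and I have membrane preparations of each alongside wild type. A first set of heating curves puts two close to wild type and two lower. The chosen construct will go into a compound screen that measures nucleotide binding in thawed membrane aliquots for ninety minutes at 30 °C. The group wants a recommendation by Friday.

Most people would start by ranking the mutants on their stability in membranes and taking the best one that expresses well. Before I do that, I should ask whether the ranking will carry over to the screen.

It can fail when the receptor is later purified into detergent. A mutant that has lost its palmitoylated cysteine may look normal in membranes and decay quickly in micelles, while one that melts early in membranes may purify almost as stable as wild type. The evidence for that is limited to one receptor, but for a detergent experiment I would purify every functional candidate, rank them there, and map the palmitate by mass spectrometry.

Our screen uses thawed membranes. The receptor never leaves the bilayer, so membrane stability is the property we need, and I can go ahead as usual.

1. I will dilute wild type and all four mutant preparations into the screening buffer, keeping ligand conditions the same and receptor amounts comparable.

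2. I will repeat the heating curves with a fixed time at each temperature, chill the samples on ice, and measure G protein activation.

3. I will subtract background, divide each value by that of its unheated control, and fit the temperature at which half the activity remains. An independent membrane preparation will show whether the gap between the top two exceeds ordinary scatter.

4. I will choose the most stable mutant that gives a good assay signal. If the top two are indistinguishable, expression level will settle it.

5. I will hold a thawed aliquot of that mutant at 30 °C for ninety minutes and compare its activity with that of a freshly thawed one.

These curves will not tell me which cysteine carries palmitate, and my report will make no claim about that. If the membrane winner passes the last check, it is Friday's recommendation.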